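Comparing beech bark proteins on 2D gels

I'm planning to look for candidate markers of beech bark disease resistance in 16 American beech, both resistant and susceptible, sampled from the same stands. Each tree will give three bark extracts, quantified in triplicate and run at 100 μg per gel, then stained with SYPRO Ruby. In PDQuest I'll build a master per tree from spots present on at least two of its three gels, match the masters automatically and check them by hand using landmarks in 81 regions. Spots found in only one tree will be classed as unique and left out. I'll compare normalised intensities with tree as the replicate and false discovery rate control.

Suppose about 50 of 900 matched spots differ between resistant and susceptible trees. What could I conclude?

Spreading 100 μg over 900 spots gives roughly 100 ng per spot on average, with many nearer 10 ng. SYPRO Ruby detects roughly 1–2 ng and is linear over about three orders of magnitude, so most spots should be measurable, with only the largest approaching saturation.

Some apparently unique spots may simply fall below detection in other trees. However, a plausible loading error of roughly 10–20% would move only borderline spots across that limit, and normalisation and your two-of-three rule reduce the effect further. To create your result, loading would have to differ systematically between groups and survive normalisation, which is unlikely. You also exclude unique spots, so misclassifying them might lose a faint candidate but would not generate the 50 differences. Just check that faint hits do not depend on treating missing spots as zeros.

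Timing matters more for interpretation. Susceptible trees may have carried scale insects and fungus for years, whereas defence proteins can change severalfold within days. Some differences could therefore be consequences of disease. Sampling the same stands limits site effects but cannot separate those from pre-existing traits.

You could conclude that about 50 spots, roughly 6% of those matched, differ in abundance with resistance status in these stands, with perhaps two or three false discoveries at a 5% rate. That is a sound candidate list, although several spots may be forms of one protein. Identify them by mass spectrometry, then test them in independent trees, ideally before infestation, before calling them predictive markers.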